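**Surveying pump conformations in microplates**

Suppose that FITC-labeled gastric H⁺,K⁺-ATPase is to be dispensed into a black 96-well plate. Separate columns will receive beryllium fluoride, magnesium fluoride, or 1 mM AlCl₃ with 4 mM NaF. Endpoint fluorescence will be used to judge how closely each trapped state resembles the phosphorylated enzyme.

The aluminum wells will lose far more fluorescence than the other wells gain or lose, apparently through an artifact. Ranking all the columns by brightness therefore risks inventing a distinct conformation.

Replace that column with true E2P, formed with 5 mM MgCl₂ and 5 mM phosphate. Against it, compare beryllium fluoride (1 mM BeSO₄, 4 mM NaF, 1 mM MgCl₂) and magnesium fluoride (5 mM MgCl₂, 10 mM NaF). Expect shifts of roughly 8%, upward for E2P and beryllium and downward for magnesium. Keep aluminum off this plate, and characterize its state structurally or by radiolabeled antagonist binding.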